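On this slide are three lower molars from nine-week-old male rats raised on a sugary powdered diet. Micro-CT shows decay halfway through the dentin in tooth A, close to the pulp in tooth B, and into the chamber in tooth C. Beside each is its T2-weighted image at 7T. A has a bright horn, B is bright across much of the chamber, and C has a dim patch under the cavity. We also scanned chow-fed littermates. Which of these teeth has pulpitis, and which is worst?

Before you vote, look at a littermate. Its horn is bright too, as nearly all sound horns are, although they lack inflammatory cells. Cusp wear might explain this, but that is unproven. Tooth A may contain a sparse infiltrate, and this image simply cannot tell us.

Tooth B probably has spreading inflammation. The clue is the territory that the brightness covers, for its brightest point may be no higher than a healthy tooth's. Tooth C is probably worst. Severely inflamed tissue around an exposure goes dark, perhaps because it holds less free water. Equating brightness with disease would have made C look healthiest.

Here is how to do this with your own animals. Grade depth on micro-CT first, as middle third, inner third or exposed. Put anything younger than six weeks in its own analysis, since the root tips may not have closed. Chart the bright horns of healthy age-mates. Then page through successive slices and decide whether each tooth resembles A, B or C.

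Next, take the maximum pulp signal directly under the decay and divide it by the deep masseter maximum in that image. Use T2 maps to make sure the muscle holds steady between rats and ages. Avoid means, which a sliver of dentin pulls down, and avoid large regions, which would let bright pulp mask C's patch. Avoid a reference inside the tooth as well, because inflammation can reach it.

If you want a cutoff for B, try the share of coronal pulp above a muscle-normalized threshold, taking the threshold and normal range from healthy teeth. You will have to validate it yourself.

Last, see that fresh sound teeth come out negative, and stain matched sections for CD43 and CD68. Those cells should track B's spread and crowd C's patch. Only histology can settle A. Support for all this is limited, and it is unproven in people.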